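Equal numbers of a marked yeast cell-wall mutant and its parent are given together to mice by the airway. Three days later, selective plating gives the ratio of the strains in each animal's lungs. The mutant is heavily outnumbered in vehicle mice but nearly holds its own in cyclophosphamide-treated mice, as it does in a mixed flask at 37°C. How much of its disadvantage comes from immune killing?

The flask stayed at one temperature, but the mice did not. Healthy animals move between about 36.5°C by day and 37.8°C at night, and cyclophosphamide can cool them by about 1°C.

Let each strain grow at rate r(T) and be removed at rate k. In a simple exponential model, its log abundance changes by the integral of r(T) − k. With equal inputs, subtracting mutant (m) from parent (p) gives the log10 deficit:

D = [∫(rp(T) − rm(T)) dt + ∫(km − kp) dt] / 2.303.

The flask shows only that the growth difference is zero at 37°C. If the mutant stalls near 38°C, the first term accumulates every night. Cooling shrinks that term, while immunosuppression shrinks the second. Counts reveal only their sum, so neither sharing a host nor testing a strain-by-treatment interaction separates them. Each unknown needs its own measurement.

First, obtain r(T). Grow parent, mutant and complemented strains at their usual temperature and at 36, 37, 38 and 39°C, using liquid curves and agar spots because severity can differ. Check medium-filled central and outer wells with a calibrated probe to ±0.2°C. Calculate rm/rp across at least three independent runs, refine any decline by half degrees, and confirm that complementation removes it.

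Second, obtain T from core readings in both groups, in light and dark, before and throughout the experiment. A lower rm/rp at vehicle temperatures signals confounding. Constant relative growth and viability make it unlikely.

Third, calculate each group's D as mean log10 parent burden minus mean log10 mutant burden.

Finally, equalize the first term. Warm treated mice to control temperatures, or use a verified immune depletion that leaves temperature unchanged. Rescue abolished by warming supports cooling, while rescue at equal temperatures supports immunity or another drug action. This test matters because empirical support for thermal rescue remains slight and indirect.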